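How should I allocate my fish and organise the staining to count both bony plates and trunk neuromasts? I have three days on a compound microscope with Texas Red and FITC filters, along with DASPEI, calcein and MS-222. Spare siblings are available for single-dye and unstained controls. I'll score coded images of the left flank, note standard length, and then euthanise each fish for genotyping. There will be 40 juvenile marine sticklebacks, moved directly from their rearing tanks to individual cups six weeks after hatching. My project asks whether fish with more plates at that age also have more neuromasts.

A relationship between plates and neuromasts needs both counts from each individual, so splitting the forty fish between dyes would lose the comparison. The tempting alternative is to stain everyone with both and photograph one structure through each filter.

Would the filters actually separate them? Calcein is green and belongs in FITC. DASPEI, however, is also excited by blue light and has a broad yellow to orange emission, so it shows up through FITC optics and cannot be assumed to give a strong, separate Texas Red image. Trunk neuromasts lie on or beside the plates, where bright bone could hide them. Fish with more plates might then lose more neuromasts from the count, biasing the very association you are testing. Single-dye controls would reveal the overlap without curing it.

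Can the signals be separated in time instead? Calcein stays in bone, whereas DASPEI labels living hair cells and fades. These fish come straight from their rearing tanks with no earlier label, so neuromasts can be imaged first against unstained bone. Any leftover DASPEI will then be small dots, unlikely to be mistaken for plates. Individual cups keep the two images paired, and euthanasia can wait until both are taken.

Is six weeks too early? Plates may still be forming, but you are asking about that age. Larger fish may have more of both structures, which your standard lengths let you account for in the analysis.

Use all forty for both counts, in sequence. Stain with DASPEI, rinse, anaesthetise lightly with buffered MS-222 and image the left flank. Let each fish recover, then stain with calcein, rinse well, image the plates, measure and euthanise.

On the first morning, take a few spare siblings through that whole sequence. If the plates are clear, process the forty in batches over the remaining time. If they are faint, lengthen the calcein bath, and if residual DASPEI interferes, leave an overnight washout between the dyes.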